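Read a blood profile hastily, and you'll call every CD45-positive cell a white cell. Yet some circulating tumor cells carry that protein too, probably picked up from vesicles that white cells shed. Discard everything bearing it, and tumor cells go too.

In irradiated brain, people count dividing precursors of myelin-making cells by staining for NG2. Dividing immune cells can also take the stain, and they swell the tally. Both labels cover more than their reputation suggests.

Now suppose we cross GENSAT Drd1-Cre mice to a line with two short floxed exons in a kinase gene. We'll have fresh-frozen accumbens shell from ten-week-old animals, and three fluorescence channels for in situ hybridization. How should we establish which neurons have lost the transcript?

Again one marker does the choosing, so unintended cells may be swept in. Drd1 is our CD45, and D2 neurons are our tumor cells. Indeed, this driver can remove the mRNA from most shell D2 neurons, so we could mistake a broad knockout for a selective one. The evidence covers one gene, and Cre activity during development is a possible explanation. Unlike a stain, deletion is permanent, so checking adult markers won't suffice.

Measure the transcript itself. Co-label Drd1 and Drd2, and process conditional, Cre-negative and germline-null sections together. Cre-negative D2 cells show what spared looks like. The null shows what gone looks like, which can still be a fifth of cells scoring positive. Set thresholds from those two, then score both populations blind.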